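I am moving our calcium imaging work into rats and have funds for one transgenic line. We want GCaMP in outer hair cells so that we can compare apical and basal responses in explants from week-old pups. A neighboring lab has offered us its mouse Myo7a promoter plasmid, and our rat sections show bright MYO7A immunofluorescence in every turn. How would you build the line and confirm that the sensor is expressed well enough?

I would spend that one line on a different promoter. In mice, this fragment mirrors just the canonical Myo7a isoform, giving plenty of expression in inner hair cells, little in apical outer hair cells and virtually none in basal ones. The basal cells seem to use another transcription start, whose product antibodies also detect. The rat pattern may differ, but your sections cannot tell you, and you risk having no sensor in half of your comparison.

Shortlist Pou4f3 or Myo15 regulatory elements. Check which transcript each fragment belongs to and whether it is active by one week. If you can obtain an early hair cell Cre rat, CAG followed by a floxed stop, GCaMP and polyA is another route. Treat all of these as unproven in your system, and pilot them in rat explants.

Once you have the line, stain week-old cochleae for GFP and MYO6. Using one set of microscope settings, measure the positive fraction and the GFP to MYO6 ratio in each turn, keeping inner and outer hair cells apart.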